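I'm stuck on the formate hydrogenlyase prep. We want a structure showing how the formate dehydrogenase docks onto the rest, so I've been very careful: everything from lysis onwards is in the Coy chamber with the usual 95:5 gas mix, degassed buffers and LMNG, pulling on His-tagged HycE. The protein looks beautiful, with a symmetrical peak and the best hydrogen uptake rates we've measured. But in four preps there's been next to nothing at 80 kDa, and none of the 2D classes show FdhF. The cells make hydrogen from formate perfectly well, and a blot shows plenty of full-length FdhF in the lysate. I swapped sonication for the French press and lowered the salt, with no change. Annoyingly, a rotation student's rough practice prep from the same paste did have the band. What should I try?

My best bet is the 5% hydrogen in your chamber, so purify in air. Hydrogen is a substrate and keeps the complex reduced, which may loosen FdhF, though the mechanism is unproven. Ask whether the student worked on the bench.

Keep growing cells fermentatively, but work in air from lysis through grid freezing (1 mM DTT is fine). Expect partial occupancy and much lower activity. Air can damage the [NiFe] site and proximal cluster and detach the membrane arm, so take the earlier gel filtration peak, interpret those regions cautiously and report the structure as air-exposed.

First split one lysate between chamber and air. Hydrogen-free nitrogen or argon in sealed vessels is worth including, but may not preserve both FdhF and activity. Keep hydrogen in the Coy itself, because its catalyst needs it. Blot the flow-through, washes and eluate for FdhF, pool by the 80 kDa band and confirm by mass spectrometry. Hydrogen uptake doesn't require FdhF, so assay anaerobic preps for formate-driven hydrogen production instead.

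If all three fail, washing and dilution are probably removing it. Copy the student's timings and detergent, and skip gel filtration. Failing that, tag FdhF, or add it back in excess just before freezing.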